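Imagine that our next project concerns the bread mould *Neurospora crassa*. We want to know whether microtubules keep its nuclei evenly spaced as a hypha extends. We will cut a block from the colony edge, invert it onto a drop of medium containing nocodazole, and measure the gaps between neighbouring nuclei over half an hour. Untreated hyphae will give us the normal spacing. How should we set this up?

You will be tempted to borrow a dose of a few tens of micromolar and assume the microtubules are gone. But then unchanged spacing could mean either that microtubules don't matter or that they are still there.

In a relative, *Podospora anserina*, bundles on inverted blocks withstand 175 µM and rapidly fade almost completely at 350 µM. That is an impression from pictures, not a measured threshold, and results are mixed across laboratories. Whether *Neurospora* needs anything like as much is an open question, so we check.

Take a strain with fluorescent tubulin and mount it exactly as you will for the experiment. Try 30, 100, 175 and 350 µM, with the same DMSO throughout, controls included. Look straight away and again 15 to 30 minutes later, near the surface and deeper in. You want the bundles replaced by a diffuse glow.

If an ordinary dose does that, use it. If only the top dose does, add a washout to see whether the cells recover. Either way, measure spacing only in hyphae that you can see have cleared, and report how many you left out.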